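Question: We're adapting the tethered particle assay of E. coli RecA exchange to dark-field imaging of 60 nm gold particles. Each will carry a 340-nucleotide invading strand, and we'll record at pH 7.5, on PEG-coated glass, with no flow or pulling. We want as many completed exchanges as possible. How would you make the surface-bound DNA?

Best answer: Changing the particle still leaves you asking a strand to enter a small, anchored helix. Those tend to admit newcomers poorly when wholly paired, probably because initiation is difficult. A plain PCR duplex might therefore give you empty fields that you would blame on the gold.

With ordinary beads, blunt targets hardly react at pH 7.5 and succeed in about 5% of encounters at pH 6.5. Single-stranded ends bring this to 10–20%, with little RecA-independent capture. I suspect that gold will behave similarly, but you need to check.

Anchor the invader's full complement by its 5′ end, having first annealed a 266-mer to its middle and gel-purified the hybrid. That exposes 37 bases at each end. Compare it with the blunt duplex, with and without RecA, and adopt it if it gives more RecA-dependent tethers with full-duplex motion.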